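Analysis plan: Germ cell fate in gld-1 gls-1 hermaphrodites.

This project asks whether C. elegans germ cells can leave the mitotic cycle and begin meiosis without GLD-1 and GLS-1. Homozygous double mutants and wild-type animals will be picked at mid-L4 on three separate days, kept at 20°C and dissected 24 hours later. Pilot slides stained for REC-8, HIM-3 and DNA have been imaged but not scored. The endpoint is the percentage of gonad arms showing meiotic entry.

The natural first choice is to count HIM-3-positive arms. We will not use that count, because HIM-3 is undetectable in this genotype even after entry, so universal entry could look like a total block.

We will instead stain with phospho-specific anti-SUN-1, anti-REC-8 and DAPI. An antibody to total SUN-1 would also label premeiotic cells.

An arm will be positive if it has a boundary where nucleoplasmic REC-8 declines sharply and crescent-shaped nuclei emerge, with nuclear-envelope phospho-SUN-1 beyond it. Scattered labeled nuclei will not qualify, since they may be dividing. An arm will be negative if nucleoplasmic REC-8 persists throughout without meiotic morphology or marker staining. Conflicting readouts will prompt a further independent marker.

Wild type will verify the antibodies, GLH-2 will verify penetration, and gld-3 nos-3 will be the negative control. None proves that the double mutant expresses a given marker, so agreement among readouts will decide each call.

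We will report positive arms over arms scored, naming the markers, and make no claim about axis assembly or completion of meiosis.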